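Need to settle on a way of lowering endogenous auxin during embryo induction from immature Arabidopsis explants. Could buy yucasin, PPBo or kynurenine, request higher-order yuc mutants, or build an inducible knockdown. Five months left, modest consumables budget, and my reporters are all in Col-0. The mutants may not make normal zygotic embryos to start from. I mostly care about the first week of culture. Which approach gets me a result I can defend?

Use inhibitors, with yucasin as the main treatment and kynurenine as independent confirmation. They work directly in your Col-0 reporters, let you start from normal embryos and can be confined to the first week. Because they block different steps, YUC and TAA1/TAR respectively, agreement between them is hard to dismiss as a side effect.

1. Give explants one day on induction medium without inhibitor. Plating straight onto yucasin can kill them all, which looks like a complete block of embryogenesis. Keep the same schedule for kynurenine. Auxin made that first day could still contribute to initiation, so word your conclusion accordingly.
2. Spend the first month finding doses. Try 50, 100 and 150 µM yucasin with 2,4-D, and 3, 10 and 30 µM kynurenine, going higher if needed, in fresh plates with matched DMSO. Choose the lowest dose that clearly reduces embryogenesis while explants stay alive and growing.
3. Treat for days 1 to 7, then transfer to inhibitor free medium, moving controls both times. Score survival and embryo formation separately and blind at about three weeks, with 40 to 50 explants per condition across several plates in each of three independent runs.
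4. Attempt a rescue with roughly 0.01 to 0.5 µM IAA, under yellow filtered light because it degrades. Rescue is strong evidence of specificity, although failure is inconclusive because uniform supply may not replace local synthesis.
5. Image an auxin reporter around days 3, 5 and 7. Any 2,4-D in the medium also activates DR5, so direct IAA measurement at one time point is the best use of spare money. Ask the facility about tissue requirements early. Without it, describe your result as an effect of inhibiting auxin biosynthesis.
6. If time remains, compare days 1 to 4 with days 4 to 7 to narrow the sensitive window.

That should take about four months with overlapping runs. Sow donor plants now and every two weeks, since silique supply is the likeliest delay.

PPBo is the fallback if yucasin is weak or inconsistent, starting at around 1 to 10 µM. A yuc combination with normal zygotic embryos would be useful support if someone can send homozygous seed now, but severe mutants confound induction with earlier defects. I would skip the inducible knockdown, since obtaining validated lines would use up your five months.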